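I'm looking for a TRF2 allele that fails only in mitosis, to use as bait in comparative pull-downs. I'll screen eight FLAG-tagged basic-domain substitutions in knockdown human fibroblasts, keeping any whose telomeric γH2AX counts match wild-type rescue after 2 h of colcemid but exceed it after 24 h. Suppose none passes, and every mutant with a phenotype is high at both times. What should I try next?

Best answer: Before making more mutants, look at what your filter rejects. It asks for a defect that is both specific to a stage and slow to appear, although you only need the first property. When a screen assumes normal timing in variants that can change the timing, the fastest true hits get discarded along with the nonspecific ones.

You are treating a high 2 h count as evidence of interphase failure, because mitotic deprotection ordinarily takes around four hours. Yet some Ser62 mutants protect interphase telomeres and still score high at 2 h. The likely explanation is a shortened lag, although that is inferred from fixed cells. The bait you want could be among your rejects.

Plate all eight again without colcemid and count telomeric foci in interphase nuclei, about 45 per line in three biological replicates. Run control, knockdown-only and wild-type rescue cells beside them, to establish that you can see both damage and rescue. Because your bait must be strictly mitotic, also score G2 cells and shorter arrests for the finalists, as unstaged nuclei could hide a brief late-G2 defect. Keep the alleles with normal interphase counts and raised 2 h counts, since that combination indicates accelerated mitotic deprotection.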